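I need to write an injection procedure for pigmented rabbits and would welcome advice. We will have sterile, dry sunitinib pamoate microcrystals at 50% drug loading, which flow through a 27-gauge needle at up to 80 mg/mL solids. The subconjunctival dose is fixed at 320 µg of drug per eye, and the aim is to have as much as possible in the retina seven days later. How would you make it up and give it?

Clogging is what people usually fear with crystals, but you already know what your needle will pass.

The open decision is how much liquid to add, and thus how much tissue a fixed stock of solid will touch. It is natural to treat all contact as an opportunity for absorption. Yet tissue also clears drugs, and a thinly spread stock may be carried off sooner than a compact one.

Under the conjunctiva, the crystals have sclera on one side and a bed of blood vessels and lymphatics on the other. Diluting to several hundred microlitres would enlarge both contacts. For these particles the net result is less retinal drug at a week, probably because of that vascular loss, though leakage could contribute and neither has been demonstrated.

Make the injection small and concentrated, since that can deliver several times more to the retina from the same dose. The evidence is limited and gives no optimum, so let reproducible handling set the lower limit.

For 320 µg of drug you need 640 µg of solids, which at 80 mg/mL occupies 8 µL. Prepare enough extra to fill the dead space, and resuspend before drawing each dose into a microsyringe. Before using animals, expel a few doses into vials and assay them. If they vary, improve the mixing and add only as much saline as consistency requires. Then place the 8 µL as one posterior deposit, recording any fluid that returns along the track.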